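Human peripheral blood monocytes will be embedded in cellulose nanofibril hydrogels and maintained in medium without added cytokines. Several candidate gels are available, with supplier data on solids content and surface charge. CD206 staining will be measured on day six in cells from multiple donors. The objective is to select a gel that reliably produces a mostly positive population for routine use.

Candidates will be classified by anionic group, because ranking them by charge would conceal a large difference. Phosphate should give around double the positive fraction of carboxylate and triple that of sulfate. The lead candidate will therefore be 0.5% phosphorylated gel, with a degree of substitution near 0.14. Anionic comparators will have similar substitution, and their solids will be adjusted to match its storage modulus at 37°C.

To minimize dilution, autoclaved gel will receive 10× PBS in a 19:1 ratio and then concentrated cells in a 20:1 ratio. Portions of 40–50 µL will be covered with medium to 200 µL and fed a further 100 µL after three days.

The primary outcome will be the percentage of live cells positive for CD206, compared within donors alongside unstimulated and M-CSF/IL-4 controls. Fluorescence intensity and directly measured day-six viability will also be reported. Support for the expected ranking is limited to small donor groups and a single phosphorylated material, so adoption will depend on confirming it with our own lot.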